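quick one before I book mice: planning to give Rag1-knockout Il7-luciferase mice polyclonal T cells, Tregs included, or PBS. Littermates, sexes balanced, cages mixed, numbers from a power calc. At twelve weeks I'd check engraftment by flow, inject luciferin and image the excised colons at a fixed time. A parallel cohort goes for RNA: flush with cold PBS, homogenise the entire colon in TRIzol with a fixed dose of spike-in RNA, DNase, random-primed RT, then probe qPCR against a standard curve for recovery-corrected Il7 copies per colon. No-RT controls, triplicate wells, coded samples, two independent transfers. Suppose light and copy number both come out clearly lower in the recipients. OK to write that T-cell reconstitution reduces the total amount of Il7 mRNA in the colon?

The quantity we want is Il7 mRNA in a whole colon, so we can start in the tissue and see whether any escapes counting. It comes largely from epithelial and stromal cells. Incoming T cells add their own RNA and may change epithelial mass, which could mislead us if we divided by a housekeeping gene or total RNA. Copies per colon has no such denominator. Using the entire organ also means that expression shifting between regions or layers cannot masquerade as a loss.

Could the flush carry transcript away? It removes luminal contents and shed cells, and might strip more from badly inflamed mucosa. However, the transferred Tregs make serious colitis unlikely, and a cold flush should leave attached tissue in place. In TRIzol, RNases are rapidly inactivated. Later losses during phase separation, precipitation and DNase treatment affect the spike-in too, as does general inhibition of reverse transcription. The spike cannot report RNA trapped in unbroken tissue, but complete homogenisation deals with that. Random priming avoids dependence on poly(A) tails, and the no-RT controls would expose genomic or transgene DNA.

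The light takes a less direct route. It depends on luciferase protein, luciferin delivery, oxygen, ATP and absorption by tissue, so a thicker or differently perfused colon could look dimmer with unchanged mRNA. That would weaken imaging alone, but the qPCR measures transcript in separate animals and shares none of those dependencies. Finally, fewer producing cells, less transcript per cell or an effect through the microbiota could each explain a fall. All are compatible with your sentence, which claims a total without specifying a mechanism.

I would go ahead as planned. If engraftment is confirmed and both measurements are clearly lower across the two transfers, the risk of a handling artefact is low. I would be confident writing that T-cell reconstitution reduces total colonic Il7 mRNA in these mice at twelve weeks, with the copy numbers carrying the claim and the imaging supporting it.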